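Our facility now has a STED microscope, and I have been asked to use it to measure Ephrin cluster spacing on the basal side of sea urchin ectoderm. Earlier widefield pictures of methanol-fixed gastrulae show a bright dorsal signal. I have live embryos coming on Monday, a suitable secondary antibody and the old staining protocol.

Better resolution cannot recover structures lost in the tube. Most Ephrin signal belongs to basal cytonemes, threads only 0.1–0.2 µm wide. Methanol and ordinary formaldehyde both lose them while leaving convincing ectodermal staining, so I would measure only the leftover clusters. I will drain Monday's embryos well and give them 20 minutes in cytoskeleton-stabilizing PEM fixative, starting with 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Those concentrations are only conventional, so I want to see long phalloidin-positive threads before booking STED time.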